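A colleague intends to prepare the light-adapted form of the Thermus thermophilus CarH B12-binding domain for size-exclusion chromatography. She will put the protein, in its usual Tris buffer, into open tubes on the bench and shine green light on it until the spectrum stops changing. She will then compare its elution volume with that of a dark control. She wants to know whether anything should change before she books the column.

Her plan is sound. The choice of Tris becomes a concern when someone needs Co(I) to persist in this domain without oxygen, since it then decays to Co(II) sooner than it would in phosphate. Her tubes, however, are open to air. Oxygen removes any Co(I) within milliseconds, so a slow anaerobic conversion taking about an hour has no bearing on her product. Exchanging the buffer would add work and gain her nothing. She should keep Tris, illuminate to a steady spectrum and run the column as intended.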